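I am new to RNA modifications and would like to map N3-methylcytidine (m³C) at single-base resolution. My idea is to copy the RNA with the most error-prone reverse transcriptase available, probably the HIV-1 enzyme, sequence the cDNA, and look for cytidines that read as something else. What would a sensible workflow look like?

A reputation for errors is a poor guide here, because the enzyme must also get past the base. In one synthetic sequence context, ProtoScript II gives fewer stops at m³C than the HIV reaction, leaving more informative reads. It also picks up almost every established human tRNA site. Calls in mRNA reproduce poorly, so that use needs validation first.

1. Add a synthetic m³C spike-in and attach the 3′ adapter.
2. Give about two-thirds of the material two hours with the demethylase AlkB D135S at 25 °C. Split the remainder into untreated replicates.
3. Copy each portion with ProtoScript II for an hour at 42 °C, using its own buffer, 1 mM dNTPs, 10 mM DTT and RNase inhibitor.
4. Attach the second adapter to the cDNA so that truncated products survive.
5. Divide non-C calls by coverage at each cytidine, then compute AlkB sensitivity as 1 − (treated rate / untreated rate).

Begin with thresholds of 20 reads, 20% mutation and 50% sensitivity, checking them against unmodified cytidines. Accept sites that pass across replicates, and confirm new ones independently.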